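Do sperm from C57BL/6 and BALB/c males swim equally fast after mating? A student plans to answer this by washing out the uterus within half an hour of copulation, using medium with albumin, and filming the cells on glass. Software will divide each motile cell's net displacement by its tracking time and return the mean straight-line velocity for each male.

Suppose free cells average velocity v, while a fraction f beat with their heads stuck throughout. The measured mean is approximately f × 0 + (1 − f)v, so stickiness can masquerade as a strain difference. Most fresh ejaculated mouse sperm attach to glass at least intermittently despite albumin, and discarding them risks selection bias. Recovering v therefore requires making f small. Try drying 0.5–1% agarose onto both glass faces, then rehydrating it. Check against bare glass with fresh ejaculate, requiring roughly 10% attachment or less and intact beating. Then measure free tracks.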